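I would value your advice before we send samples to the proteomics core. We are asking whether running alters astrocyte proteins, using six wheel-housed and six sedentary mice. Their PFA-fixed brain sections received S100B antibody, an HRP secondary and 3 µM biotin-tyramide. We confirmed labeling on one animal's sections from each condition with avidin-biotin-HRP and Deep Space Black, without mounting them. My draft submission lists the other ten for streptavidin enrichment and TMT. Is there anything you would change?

Tyramide attaches biotin to protein covalently, whereas avidin holds it only noncovalently. That is probably why sections stained as yours were still enrich well after hot detergent treatment. Put your two imaged animals back on the submission, since leaving them off raises standard errors by about 10% to avoid interference that is only assumed.

Ask the core to prepare twelve separate lysates by sonication in 4% SDS, 1% deoxycholate and 50 mM TEAB, with a one-hour incubation at 99 °C. Insist on those conditions, as a milder protocol cannot be assumed to work. They should then clarify, standardize input, reduce, alkylate and load the beads at 2% SDS. Following washes and on-bead digestion, each mouse receives a random TMT channel. Tell them which two were stained.

Before testing for an exercise effect, see whether those two resemble the rest of their conditions in summed raw intensity, principal components and heatmap clustering. Expect broad agreement, although subtle changes in particular proteins have not been ruled out. If both are displaced consistently beyond mouse-to-mouse variation, add a staining term or remove them. Otherwise, analyze six against six.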